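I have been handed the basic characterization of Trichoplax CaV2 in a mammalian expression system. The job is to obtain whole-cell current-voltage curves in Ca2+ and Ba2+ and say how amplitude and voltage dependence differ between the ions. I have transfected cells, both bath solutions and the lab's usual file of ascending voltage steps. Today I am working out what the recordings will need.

The Ba2+ half needs a different waveform. This channel's Ba2+ current gets smaller each time it is evoked, so the usual file would understate the late, positive steps and make my amplitude ratio depend on pulse history. I cannot wait the problem out, since it persists with 60 s pauses at -100 mV.

What stops it is 50 ms at -200 mV just before every depolarization. I will insert that between the -100 mV baseline and a 200 ms test step, leaving no gap. Tests will span -50 to +80 mV, initially with 30 s at holding between them. Both ions will get the same waveform so that they are comparable.

I will pick cells with roughly 100 pA in Ca2+ to limit voltage error when Ba2+ enlarges the current, and I will track leak throughout.

As a control, I will repeat +10 mV steps with and without the prepulse in each ion. It should steady Ba2+ peaks and leave Ca2+ peaks alone. Fading in both would point to something else.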